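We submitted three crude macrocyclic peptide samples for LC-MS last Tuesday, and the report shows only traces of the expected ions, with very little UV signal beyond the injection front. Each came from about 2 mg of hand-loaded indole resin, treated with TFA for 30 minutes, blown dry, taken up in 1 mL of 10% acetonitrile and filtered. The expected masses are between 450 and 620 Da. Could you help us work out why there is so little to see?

My best bet is that the peptides were lost before injection. Small macrocycles often dissolve poorly in 10% acetonitrile, so they stay on the tube wall or the filter. Even at 0.1 mmol/g, 2 mg of resin should give about 0.1 mg/mL, normally plenty at 214 nm. Check that wavelength, since nonaromatic peptides show little at 254 nm.

Rinse the original tubes with 50 µL of DMSO, dilute with 150 µL of 50% acetonitrile, centrifuge and submit unfiltered. Extract the filters too, if you kept them. A strong peak would settle it.

The next possibility is low loading or losses during synthesis. Measure Fmoc release on any retained Fmoc protected resin. If it is low, repeat the loading and double couple onto the hindered linker amine. If you are anchoring a poorly soluble omega-amino acid, form the imine in 3:2 acetic acid/methanol over plenty of 3 Å sieves, which tend to give better loading here than trimethyl orthoformate, and remove them before reduction. If loading is good, compare cleavages before and after cyclization and look for oligomers.

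Cleavage may also be incomplete. Treat 5 to 10 mg with 95:2.5:2.5 TFA/triisopropylsilane/water for two hours, rinse the beads with TFA and then dichloromethane, and evaporate everything together. Skip ether precipitation, which can lose small macrocycles.

Finally, check where the trace ions elute in the existing data. If they coincide with the injection front, the peptides are poorly retained, so dissolve them in water and start the gradient at 2% acetonitrile.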